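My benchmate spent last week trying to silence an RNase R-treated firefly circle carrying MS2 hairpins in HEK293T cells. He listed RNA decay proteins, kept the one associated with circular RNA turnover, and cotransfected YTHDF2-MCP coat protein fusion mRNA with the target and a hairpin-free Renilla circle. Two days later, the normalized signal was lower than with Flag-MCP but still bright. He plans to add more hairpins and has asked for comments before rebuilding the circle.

Review: The controls are reasonable, but he should change the effector before rebuilding anything. Partial repression is unsurprising with YTHDF2, which removes roughly two fifths of the output from plasmid-derived circles. His selection rule excluded CNOT7 and DCP1A, either of which can remove nine tenths or more from a synthetic circle. Their usual work at RNA tails and caps does not limit what they do when tethered. Nor should he substitute DCP2 as the true decapping enzyme, since membership of the same complex does not confer the same repression.

He should repeat the transfection with capped, tailed mRNAs for both new fusions, using 75 ng of effector and 12.5 ng of each circle per well in a 96-well plate. Dividing each 48-hour firefly/Renilla ratio by the Flag-MCP ratio gives the fraction remaining. Keeping YTHDF2 on that plate is worthwhile, because the expected gap rests on thin evidence from different formats.

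Raw Renilla should hold steady, and a hairpin-free firefly circle should be unaffected. Flag-MCP must remain the negative control, as catalytically inactive CNOT7 still represses.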